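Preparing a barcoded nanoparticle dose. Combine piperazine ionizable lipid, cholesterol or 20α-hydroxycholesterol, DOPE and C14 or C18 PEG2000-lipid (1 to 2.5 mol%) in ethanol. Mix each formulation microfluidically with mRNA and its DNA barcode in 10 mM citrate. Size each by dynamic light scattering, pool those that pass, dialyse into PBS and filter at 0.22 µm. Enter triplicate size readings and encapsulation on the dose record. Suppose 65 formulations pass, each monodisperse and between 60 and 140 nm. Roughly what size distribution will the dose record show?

The sizes you start with are taken before dialysis, so the step most able to change them is the removal of ethanol and citrate. While pooled, the particles sit in a solvent that loosens lipid packing and lets PEG-lipid, especially C14, move between them. As PBS raises the pH, the ionizable lipid loses its charge, and some fusion can follow, helped by DOPE and most likely in the 1 mol% PEG formulations. Producing a separate aggregate population would take extensive fusion, however, since merging two equal particles increases diameter by only 26%. PEG normally limits this, so I'd expect growth of a few tens of nanometres at most. Even limited fusion could mix barcodes without showing in the size trace, so pool just before dialysis or, better, dialyse separately.

The filter can also retain material, but 60 to 140 nm particles are well below its nominal pore size. They would need to grow substantially for it to reshape the main peak. With a low-binding membrane, it should mostly trim the large tail and any aggregates.

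Finally, light scattering strongly favours larger particles and generally can't resolve populations less than about threefold apart in diameter. Your range spans only 2.3-fold with many sizes in between, so the formulations will merge into one peak, weighted towards the upper end.

Expect the record to show a single, moderately broad peak, with a Z-average of roughly 100 to 140 nm and a polydispersity index of roughly 0.1 to 0.25. Most of the intensity should fall between about 60 and 200 nm, and the triplicates should agree within a few nanometres.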